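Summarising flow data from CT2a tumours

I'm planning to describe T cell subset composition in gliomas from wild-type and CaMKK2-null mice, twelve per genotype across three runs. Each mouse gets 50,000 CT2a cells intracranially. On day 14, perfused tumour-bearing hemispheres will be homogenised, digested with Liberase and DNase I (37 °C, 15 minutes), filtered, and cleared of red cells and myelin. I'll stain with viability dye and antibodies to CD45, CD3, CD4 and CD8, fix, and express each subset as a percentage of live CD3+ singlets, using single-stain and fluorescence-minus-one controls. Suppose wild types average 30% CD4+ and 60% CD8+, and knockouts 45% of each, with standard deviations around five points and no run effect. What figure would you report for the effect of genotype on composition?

Let's start with what we have to count. A tumour-bearing hemisphere should yield roughly thousands to tens of thousands of T cells. Even with only 1,000 events, counting error is about 1.5 points, against five between mice and fifteen between genotypes, so cell supply is unlikely to limit us.

Could Liberase clip CD4 or CD8? We would need substantial, genotype-dependent loss of staining to create this shift. The digest is brief and identical for both groups, and the two subsets sum to 90% in each, so there is no sign of cells sliding into the double-negative gate.

We should also ask whether CD4 cells rose or CD8 cells fell. Starting from 30 and 60 cells, doubling the first or halving the second gives the same ratio. That would matter for a claim about abundance, which needs absolute counts, but either route is a real change in composition.

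With twelve mice per group, our standard error for the difference is 5 × √(2/12), or about two points. We would report that knockouts have a CD4+ share 15 percentage points higher (95% confidence interval about 11 to 19) and a CD8+ share correspondingly 15 points lower. That is one compositional shift, taking the CD4:CD8 ratio from about 0.5 to 1.0.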